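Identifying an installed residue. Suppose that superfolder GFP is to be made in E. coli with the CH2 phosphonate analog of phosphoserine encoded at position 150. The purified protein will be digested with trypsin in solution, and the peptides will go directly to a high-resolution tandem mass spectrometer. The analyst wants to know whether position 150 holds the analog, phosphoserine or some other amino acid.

Electrophoresis calls for some care with this protein. On 8% Wako Phos-tag gels, its analog form trails far behind the serine and phosphoserine forms, so incorporation can be scored from the high band after a short run. Here, however, the residue is identified by mass, and gel mobility never enters the measurement. Proceed as usual. Find the peptide spanning position 150, allowing for the analog, phosphoserine and ordinary amino acids in the search. The analog is about 2 Da lighter than phosphoserine. Assign the residue from the precursor mass and the fragment ions that bracket the site.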